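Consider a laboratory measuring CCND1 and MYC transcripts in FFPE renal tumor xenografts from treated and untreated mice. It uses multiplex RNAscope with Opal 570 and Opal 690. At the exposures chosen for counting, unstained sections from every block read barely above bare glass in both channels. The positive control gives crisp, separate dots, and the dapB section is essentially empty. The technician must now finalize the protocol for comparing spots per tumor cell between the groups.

The standard protocol is appropriate. Some kidney tumors fluoresce strongly enough to conceal RNA spots, and those need an alkaline peroxide photobleach. It is placed after AMP3 and before HRP development, since treatment ahead of hybridization compromises staining. These xenografts, however, are dark in both detection channels, and the control dots are already distinct. Bleaching would add handling and a possible loss of signal without making anything easier to count.

The technician should dewax the sections and perform the kit's peroxide block, target retrieval and protease digestion. The peroxide block is retained because it suppresses endogenous peroxidase, whatever the level of tissue fluorescence. Probe hybridization is followed by AMP1, AMP2 and AMP3, with the prescribed washes. The slides then pass directly to the first channel's HRP reagent, dye and HRP blocker, and the cycle is repeated for the second channel. DAPI and mounting complete the preparation.

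Each batch should contain both treatment groups, together with positive and negative control probes. Exposures and counting thresholds are held constant throughout.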